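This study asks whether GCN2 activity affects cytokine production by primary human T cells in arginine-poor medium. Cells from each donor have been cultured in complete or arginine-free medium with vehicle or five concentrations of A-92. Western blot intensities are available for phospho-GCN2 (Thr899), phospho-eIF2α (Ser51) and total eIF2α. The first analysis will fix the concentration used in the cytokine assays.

The selection endpoint will be the phosphorylated-to-total eIF2α ratio. We will carry forward the lowest concentration that prevents its increase on arginine withdrawal without increasing it in complete medium. Thr899 will not influence selection, because autophosphorylation can outlast substrate phosphorylation under A-92. Requiring its loss could misclassify effective doses or favor ones that themselves stress cells. Since support for this behavior is inconsistent across laboratories, we will validate the choice against arginine-deprived GCN2-knockout cells, whose ratio will become the target if other kinases contribute.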